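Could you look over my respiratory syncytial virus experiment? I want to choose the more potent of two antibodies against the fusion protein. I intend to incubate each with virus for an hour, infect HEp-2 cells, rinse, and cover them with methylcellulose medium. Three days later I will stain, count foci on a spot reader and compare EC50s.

Check whether that rinse changes your winner. In influenza focus assays, at least one stalk antibody loses much of its apparent potency against some viruses when removed after adsorption. Whether your RSV antibodies do so needs testing, since your foci also grow after the rinse.

Titrate each in triplicate both ways, once as planned and once with matching antibody concentrations in the methylcellulose throughout. Give each arm untreated controls. The second EC50 can include inhibition of spread as well as of the inoculum. To select for overall focus suppression, choose using that arm.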